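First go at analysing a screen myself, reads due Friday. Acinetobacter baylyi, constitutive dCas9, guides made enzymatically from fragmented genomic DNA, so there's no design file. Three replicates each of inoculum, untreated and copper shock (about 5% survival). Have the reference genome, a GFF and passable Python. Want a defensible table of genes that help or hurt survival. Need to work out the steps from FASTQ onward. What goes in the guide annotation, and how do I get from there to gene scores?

Build the annotation by mapping the observed spacers to the genome, then score genes on copper versus untreated.

1. Check the reads with FastQC and extract spacers with cutadapt using the vector flanks. Allow variable lengths, since enzymatic libraries often have them.
2. Collect unique spacers across all nine samples and align them end to end with Bowtie. Keep perfect, unique matches, flagging those with close matches elsewhere.
3. Record each guide's ID, sequence, length, coordinates, strand, adjacent PAM, locus tag, fractional position in the gene, targeted strand and likely operon. Merge length variants sharing a PAM, excluding those under about 18 bases.
4. Classify the guides. Assuming S. pyogenes dCas9, score those with an NGG PAM that pair with the nontemplate strand, meaning the spacer is the reverse complement of the coding sequence. Keep promoter and template-strand guides separate and out of the controls. Guides lacking any plausible PAM make useful negative controls.
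5. Build the count matrix and drop guides averaging under about 30 inoculum reads. Check that replicates cluster and that copper samples show no widespread random dropout, which would suggest a bottleneck.
6. Run MAGeCK test, paired if the arms were split from the same cultures. Normalise to the controls if you have a few hundred, and otherwise use median normalisation. Run untreated versus inoculum too, to flag general growth effects.
7. Report each gene's guide count, median log2 fold change, FDR, guide agreement, growth effect and operon. I'd call hits at an FDR below 0.05 and at least a twofold change, with three or more usable guides. Depletion means the gene helps survival, and enrichment means it hurts.

Constitutive dCas9 will already have removed many strong guides against essentials. For those genes, score and label the template-strand guides separately, since they repress mildly enough to persist. A flat result is inconclusive. Plot them by functional class too, as mild ribosomal knockdown may improve survival. That's uncertain for copper, and slow growers can look enriched, so confirm with colony counts.

Label genes that remain poorly covered as untested. Treat neighbouring hits in an operon as one locus, because knockdown also silences downstream genes.

Before Friday, enumerate and annotate every genomic PAM site, then test the pipeline on simulated reads from genes on both strands.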